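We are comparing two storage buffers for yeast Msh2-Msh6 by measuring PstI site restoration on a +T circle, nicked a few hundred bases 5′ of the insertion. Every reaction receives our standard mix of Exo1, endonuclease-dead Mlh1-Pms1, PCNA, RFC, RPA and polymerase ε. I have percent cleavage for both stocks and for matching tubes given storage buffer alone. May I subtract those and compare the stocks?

PstI can nick an unrepaired +T site on its insertion-free strand, but false product requires a nearby nick opposite. Active Mlh1-Pms1 can supply one, making a control that lacks only polymerase necessary. Yours cannot cut, and the starting nick is distant, so go ahead. Subtract each buffer-only percentage from its matching reaction and compare the differences at equal, nonsaturating Msh2-Msh6 concentrations.

With polymerase δ, omitting Msh2-Msh6 could inflate background through strand displacement, and you would use Msh2-Msh6(F337A) instead. Polymerase ε does not displace strands, so your blanks are suitable.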